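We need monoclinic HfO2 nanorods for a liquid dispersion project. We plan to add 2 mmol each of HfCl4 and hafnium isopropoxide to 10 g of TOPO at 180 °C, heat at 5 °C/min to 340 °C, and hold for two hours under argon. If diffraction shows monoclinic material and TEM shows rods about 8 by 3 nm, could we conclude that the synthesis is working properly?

Your reactants will be in the flask throughout the climb, which is always worth noticing. Crystals can start forming on the way up, so a product may reflect temperatures well below the final one.

That is probably why this mixture gives monoclinic rods when ramped, but tetragonal dots when the solids are dropped into TOPO already at 340–390 °C. It spoils the preparation for anyone who needs the tetragonal phase.

You, however, want the rods, and your conditions are the established way to make them. So yes, that result would mean the synthesis is behaving as it should. Keep the 180 °C addition, the ramp and the hold, then cool to about 80 °C and wash with acetone.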